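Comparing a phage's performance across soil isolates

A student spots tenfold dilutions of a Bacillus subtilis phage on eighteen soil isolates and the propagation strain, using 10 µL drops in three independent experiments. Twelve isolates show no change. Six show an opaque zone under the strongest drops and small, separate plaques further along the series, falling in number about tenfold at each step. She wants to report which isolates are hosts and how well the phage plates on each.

Most people would first count the plaques and compare each isolate with the propagation strain, and here that is correct.

Opaque zones cause difficulty when they fade on dilution without ever giving plaques. Such a zone could reflect a non-productive effect, such as lysis from without, or replication that spreads too poorly to make a plaque. Host status then remains open until the change in titre has been measured in broth. All six of this student's reacting isolates, however, give separate plaques in proportion to the dose. Each plaque requires repeated cycles of infection, so replication is already demonstrated and she can work directly from her plates.

1. Record six isolates as "plaques" and twelve as "no effect".
2. For each of the six, and for the propagation strain, count a dilution with well-separated plaques. If the spots hold too few for a useful estimate, plate a suitable dilution over a whole lawn.
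3. Calculate the titre as plaques / (volume in mL × dilution). For example, 20 plaques in 0.01 mL of a 10^-5 dilution would represent 2 × 10^8 plaque-forming units per mL.
4. Divide the titre on each isolate by the titre of the same stock on the propagation strain in the same experiment. This is the efficiency of plating.
5. Report the mean and spread across the three experiments, along with the plaque appearance, medium and temperature.
6. List the six isolates as hosts identified by plaque formation. Report the other twelve as showing no effect at the highest titre tested, and calculate no efficiency for them.

A low efficiency does not remove an isolate from the host list. Whether the phage can suppress that isolate's growth in liquid is a separate question, which requires killing curves.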